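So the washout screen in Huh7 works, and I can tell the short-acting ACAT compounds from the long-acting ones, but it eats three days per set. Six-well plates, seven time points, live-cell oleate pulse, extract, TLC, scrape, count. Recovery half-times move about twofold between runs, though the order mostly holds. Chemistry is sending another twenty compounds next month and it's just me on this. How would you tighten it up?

I'd screen all twenty at three time points and save full curves for the best four or five. Try immediately after washout, one hour and six hours, adjusting to wherever your existing curves separate best. Run duplicates in 24-well plates, after checking that vehicle counts stay at least tenfold above background.

Keep the pulse for sorting, but run the full curves on CHAPS lysates in mixed micelles with excess cholesterol and labeled oleoyl-CoA. Cholesterol builds up around inhibited ACAT, so live cells can overstate enzyme recovery after washout. Check your existing curves for points above vehicle. Inhibition can survive lysis and dilution, but confirm that for each finalist using cells harvested without washout.

For the screen, extract directly in the wells with hexane:isopropanol (3:2) and use multilane TLC plates with a preadsorbent zone. If you have a phosphorimager, carbon-14 oleate eliminates scraping. Normalizing ester to phospholipid in the same lane corrects for cell number and extraction losses without a protein assay, though not for the cholesterol buildup.

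Since the order holds, the twofold drift probably comes from cell state or washing. Fix the confluence, serum lot, treatment length and time since feeding, dose at ten times each cellular IC50, and use three timed, warm washes containing 0.5% BSA. Include matched vehicle wells and the same short-acting and long-acting references in every run, and report recovery relative to those. Keep a no-washout well for each compound so that fast recovery isn't confused with poor inhibition.

If that is still too slow, NBD-cholesterol fluorescence in 96-well plates avoids extraction altogether, though its higher background means confirming hits in the micelle assay. Whichever format you choose, try it now on four compounds you have already ranked, before the new set arrives.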